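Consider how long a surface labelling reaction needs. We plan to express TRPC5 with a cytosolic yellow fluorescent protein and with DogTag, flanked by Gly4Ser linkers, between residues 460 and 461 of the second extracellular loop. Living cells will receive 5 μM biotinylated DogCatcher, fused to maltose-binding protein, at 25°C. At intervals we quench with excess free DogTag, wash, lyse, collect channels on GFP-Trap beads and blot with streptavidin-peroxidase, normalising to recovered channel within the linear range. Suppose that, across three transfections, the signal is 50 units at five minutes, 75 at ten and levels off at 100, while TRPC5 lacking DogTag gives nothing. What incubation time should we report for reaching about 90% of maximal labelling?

At 5 μM, DogCatcher should be in large excess over the channels on the cell surface, so its concentration will barely change and we expect labelling to approach its plateau as a single exponential. Our numbers fit that pattern. Half of the available sites react in the first five minutes, and half of the remainder react in the next five, giving a half-time of five minutes. The observed rate constant is therefore 0.693 divided by five minutes, or about 0.14 per minute, equivalent to a second-order constant of roughly 460 M⁻¹ s⁻¹.

We might wonder whether attaching something as bulky as a maltose-binding protein fusion to each subunit could obstruct the pore or alter gating. To affect our timing, that would have to change the accessibility of the remaining tags or the number of channels at the surface during the incubation. Either effect, if substantial, would tend to distort the time course, yet the second five minutes removes the same fraction of unlabelled sites as the first. The blot counts covalently attached biotin whether or not the channel conducts, so altered conduction would matter for a later functional experiment but does not change this estimate.

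The quench defines each reaction time, normalisation corrects for differences in channel recovery, and the blank result without DogTag shows that the signal depends on the tag. We can therefore take 100 units as maximal labelling of the accessible channels.

Reaching 90% means leaving one tenth of the sites unreacted, which takes ln(10) divided by 0.139 per minute, or 16.6 minutes. As a check, three half-times give 87.5% at 15 minutes and four give about 94% at 20 minutes. We should report about 17 minutes with 5 μM DogCatcher at 25°C.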